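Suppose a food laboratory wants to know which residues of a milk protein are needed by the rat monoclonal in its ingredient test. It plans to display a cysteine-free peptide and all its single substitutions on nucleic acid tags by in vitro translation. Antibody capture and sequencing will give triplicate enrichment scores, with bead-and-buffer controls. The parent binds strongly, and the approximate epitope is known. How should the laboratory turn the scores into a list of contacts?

Most people would first flag every position with a large drop.

**Why could that mislead?** Enrichment reflects probe quality and recovery as well as binding. In PepSeq scans with mouse monoclonals, one introduced cysteine can lower it even outside the epitope, and buffer controls do not remove the loss. That is a risk to check in this milk protein assay. Other flanking changes can also shift scores widely in either direction.

**Which controls are needed?** The laboratory should examine a few flanking cysteine variants. If a conclusion depends on cysteine, it should compare cysteine, serine, alanine and wild type at about five positions well outside the epitope, in triplicate. Cysteine is excluded from contact calls if it is consistently lower or higher, and analysed normally if it behaves like the others.

**What earns a place on the list?** Most chemically varied substitutions should abolish binding, for example at least 12 of 19 averaging a Z below 5 when the parent is well above that. The laboratory should list those positions and reject any supported by cysteine alone.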